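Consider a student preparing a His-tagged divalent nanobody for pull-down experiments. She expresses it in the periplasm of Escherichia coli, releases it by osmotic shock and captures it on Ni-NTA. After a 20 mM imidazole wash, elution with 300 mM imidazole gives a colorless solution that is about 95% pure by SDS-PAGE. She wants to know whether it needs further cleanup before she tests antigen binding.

She can proceed as usual. A clean gel can mislead when a protein has been secreted by methanol-induced Pichia, because a yellow pigment may stay attached through salt and imidazole washes. That situation calls for washing the resin-bound protein with 20 column volumes of 1% LDAO detergent, followed by 30 without it. Her nanobody, however, was made in bacteria and has never been in Pichia medium, so the extra wash would serve no purpose. She should exchange it into assay buffer, measure its concentration and test binding.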